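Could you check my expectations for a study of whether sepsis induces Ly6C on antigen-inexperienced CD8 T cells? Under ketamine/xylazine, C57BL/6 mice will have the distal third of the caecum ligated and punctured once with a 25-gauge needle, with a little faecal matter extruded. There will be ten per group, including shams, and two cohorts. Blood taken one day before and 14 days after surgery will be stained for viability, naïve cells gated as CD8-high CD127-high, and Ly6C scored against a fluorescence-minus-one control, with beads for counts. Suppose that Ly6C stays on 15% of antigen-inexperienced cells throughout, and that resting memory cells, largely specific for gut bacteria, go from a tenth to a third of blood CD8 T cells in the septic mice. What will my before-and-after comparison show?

Your result depends on which cells fall inside the CD8-high CD127-high gate. Faecal antigens could activate T cells, but recently activated effectors lower CD127, so the gate should remove most of those. Resting memory cells, however, are CD127-high and CD8-high, just like naïve cells, and many express Ly6C strongly. The memory cells you describe will therefore be counted as naïve, and their rise from a tenth to a third is easily large enough to matter.

As a rough estimate, suppose 80% of memory cells are Ly6C-positive. Before surgery, your gate would read 0.9 × 15% plus 0.1 × 80%, or about 22%. At day 14, it would read two-thirds of 15% plus a third of 80%, or about 37%. Even with only half of memory cells positive, you would see a rise from about 19% to 27%. Shams should stay near baseline, making this look specific to sepsis. The fluorescence-minus-one control only sets the threshold, and bead counts would enumerate the same mixed population.

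Your comparison will most likely show a reproducible rise in Ly6C, roughly from 20% to 35–40%, although nothing has been induced on antigen-inexperienced cells. Add CD44, CD11a and CD62L, and score Ly6C within CD44-low CD11a-low CD62L-high cells, where your scenario predicts a flat result. CD49d would help separate virtual memory cells from antigen-experienced ones. For a firmer test, transfer naïve TCR-transgenic cells of irrelevant specificity, such as P14, before surgery and follow Ly6C on those.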